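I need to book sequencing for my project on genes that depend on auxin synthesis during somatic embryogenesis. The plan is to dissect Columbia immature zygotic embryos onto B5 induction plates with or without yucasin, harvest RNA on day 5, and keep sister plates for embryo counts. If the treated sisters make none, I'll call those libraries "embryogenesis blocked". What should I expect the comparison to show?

I should expect dead explants. At the bent-cotyledon stage, these embryos all die if they meet yucasin straight after dissection, so neither the zero nor the RNA would demonstrate a specific block. One day without yucasin first lets enough survive to assay.

I'll pilot my dose from day 0 and day 1 beside a solvent control, moving all three to fresh plates on day 1. I'll check survival at a week and at embryo scoring. Sequencing waits until I have a schedule that leaves treated tissue alive and growing.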